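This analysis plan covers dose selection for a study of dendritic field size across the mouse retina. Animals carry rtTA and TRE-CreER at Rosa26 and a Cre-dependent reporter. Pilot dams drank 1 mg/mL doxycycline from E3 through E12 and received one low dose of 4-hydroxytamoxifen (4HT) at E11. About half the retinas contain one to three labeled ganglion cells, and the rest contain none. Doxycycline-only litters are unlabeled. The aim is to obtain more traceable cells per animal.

Most investigators would first increase 4HT, and that is appropriate here. Escalation fails when the Tet promoter has stayed idle beyond about E5 and lost inducibility, probably through silencing. These dams began doxycycline at E3, within the E2–E4 window, so the schedule will stand.

We will test stepwise higher 4HT doses across several litters, retaining doxycycline-only controls. Retinas will be scored as blank, sparse (1–50 cells) or denser, and we will adopt the dose yielding the most traceable retinas, allowing for roughly a third to remain blank.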